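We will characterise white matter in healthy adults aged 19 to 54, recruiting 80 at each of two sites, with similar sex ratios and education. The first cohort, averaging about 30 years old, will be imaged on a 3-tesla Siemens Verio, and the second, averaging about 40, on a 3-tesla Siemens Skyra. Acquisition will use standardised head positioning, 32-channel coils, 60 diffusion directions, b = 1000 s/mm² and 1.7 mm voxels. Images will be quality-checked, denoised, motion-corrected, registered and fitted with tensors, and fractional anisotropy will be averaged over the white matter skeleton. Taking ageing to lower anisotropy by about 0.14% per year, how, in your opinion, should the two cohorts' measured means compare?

Fractional anisotropy is calculated from how much the signal falls when diffusion gradients are applied in different directions. It therefore depends on the instrument as well as the tissue. Gradient calibration and nonlinearity alter the b-values actually delivered, while echo time, eddy currents, reconstruction and noise all influence the fitted tensor. Noise matters particularly with voxels as small as 1.7 mm. Matching the protocol reduces these differences, but a Verio and a Skyra still have different hardware and software.

Would the remaining offset be large enough to matter? Ten years at 0.14% per year predicts a mean about 1.4% lower in the older cohort, or roughly 0.006 on a typical skeleton value of 0.45. Offsets between scanners can plausibly be around one to a few percent, as large as the age effect or larger, and the direction here is unknown. Averaging over the skeleton and over 80 people reduces random error but leaves a bias shared by everyone at one site. Denoising and registration cannot be relied on to remove it.

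The measured means therefore cannot be predicted from age alone. If the Skyra read 2% high, the older cohort would appear about 0.6% higher. If it read 2% low, that cohort would appear about 3.4% lower. Even a difference of exactly 1.4% would not confirm the ageing estimate, because cohort and scanner change together.

I would scan perhaps ten volunteers on both machines within a short interval to measure the offset, and recruit so that the age distributions overlap well. Age should then be fitted with site as a covariate, so that its slope comes from comparisons among people on the same scanner. The raw difference between cohorts should not be reported as an effect of ageing.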